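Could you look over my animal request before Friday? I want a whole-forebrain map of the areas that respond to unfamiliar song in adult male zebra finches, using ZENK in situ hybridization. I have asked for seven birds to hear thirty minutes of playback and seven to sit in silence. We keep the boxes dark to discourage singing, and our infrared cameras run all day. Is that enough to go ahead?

Budget for fourteen or more playback birds. Half or more may hop despite the darkness, and hopping induces ZENK beside the song nuclei, which you would misread as hearing. That fraction rests on little evidence, so film a pilot, find the proportion p that stay awake, silent and still, and test 7/p.

Then let the footage decide inclusion. Count movements blind over the session and previous hour, set a cutoff from resting controls before seeing sections, and apply it to both groups. Map still listeners against still controls, report exclusions, and analyze movers separately.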